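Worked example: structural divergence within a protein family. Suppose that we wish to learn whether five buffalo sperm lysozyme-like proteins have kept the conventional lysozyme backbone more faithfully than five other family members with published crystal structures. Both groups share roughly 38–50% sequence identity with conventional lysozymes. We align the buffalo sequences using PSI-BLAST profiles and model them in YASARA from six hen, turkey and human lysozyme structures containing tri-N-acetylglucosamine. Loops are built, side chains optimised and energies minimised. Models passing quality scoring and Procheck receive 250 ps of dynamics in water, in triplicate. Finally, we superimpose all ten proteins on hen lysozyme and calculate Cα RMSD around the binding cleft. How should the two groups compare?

Let's ask where each set of Cα coordinates comes from, since that is all RMSD responds to. For the five crystal structures, diffraction data determine the positions. For the buffalo proteins, we copy the aligned backbone from hen, turkey and human lysozymes, then measure how closely that copy resembles hen lysozyme.

Now suppose a buffalo protein has really shifted a cleft loop by 2 Å. Unless an insertion or deletion forces rebuilding, we will still give it the template's loop, in its sugar-bound conformation. At 38–50% identity we can trust the overall fold, but real backbone differences are roughly 1–1.5 Å, while models often stay within roughly 0.5–1 Å of their templates. The bias is as large as the difference we want to detect.

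Could refinement rescue us? Minimisation relieves clashes, and 250 ps allows local relaxation, but loop rearrangements commonly take nanoseconds or much longer. All three runs will jiggle around the inherited shape. Procheck won't object, because a copied backbone has good stereochemistry.

So we expect the buffalo models to show lower cleft RMSDs than the crystallised relatives, with thermal noise perhaps narrowing the gap, and we expect this whether or not the real proteins are better conserved. We can expose the bias by modelling the five crystallised relatives through the same pipeline, excluding their own structures, and seeing whether they also move towards hen lysozyme. To establish greater backbone conservation, we need experimental buffalo structures.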